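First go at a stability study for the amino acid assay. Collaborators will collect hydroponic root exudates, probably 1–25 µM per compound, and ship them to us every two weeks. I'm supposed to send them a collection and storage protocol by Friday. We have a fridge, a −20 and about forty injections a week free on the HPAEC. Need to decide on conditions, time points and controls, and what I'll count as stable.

For Friday, I'd specify filtering immediately, freezing at −20 °C and shipping on dry ice, and mark the protocol provisional. Microbes are the main threat, as they can consume micromolar amino acids within hours.

The collaborators should wear gloves, collect for a fixed period, keep samples on ice and pass them through 0.2 µm PES, discarding the first milliliter. Ask for three 1 mL aliquots in polypropylene, frozen within an hour, with times and total solution volume recorded, plus a plant-free blank per batch. Skip acid and preservatives, which can disturb the chromatography or detection.

For the study, use pooled, filtered exudate, since standards in water will look misleadingly stable:

- Spike at 2 and 20 µM, keep some unspiked, and make single-use aliquots with spares. Include glutamine, asparagine, tryptophan and methionine if they're targets, as they're among the likeliest to change.

- Use polypropylene throughout, including autosampler vials and inserts. Unwashed glass can add a peak that coelutes with arginine near the void and grows during storage, inflating low readings or hiding a real loss. Its size may depend on the vial, so test water in your containers on day zero and after storage beside the samples. Aim for apparent arginine below 5% of your lowest level.

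- Measure five aliquots per level on day zero, since every comparison depends on that baseline.

- Test fridge and freezer at weeks 1, 2, 4 and 8, with three separate aliquots per level. Those 12 injections, plus two unspiked samples, six fresh standards, two fresh blanks, two stored water blanks and three checks, come to 27 a week.

- In week 3, test three freeze-thaw cycles and 48 hours at room temperature to mimic a delayed parcel. Check 24 hours in the autosampler in week 5.

- Add norleucine just before analysis to correct for electrode drift.

I'd call a compound stable if its mean stays within 15% of day zero, or 20% at the low level, with replicate CVs under 15% and no sustained decline or rise. The storage limit is the last passing time before any failure, and it must cover collection through analysis, probably four weeks.

If the fridge and warm tests pass, cold packs will do. If frozen samples fail, ship weekly or borrow −80 °C space. Send the collaborators spiked aliquots to return with the first shipment, and run their nutrient solution now, because its salts may distort early peaks.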